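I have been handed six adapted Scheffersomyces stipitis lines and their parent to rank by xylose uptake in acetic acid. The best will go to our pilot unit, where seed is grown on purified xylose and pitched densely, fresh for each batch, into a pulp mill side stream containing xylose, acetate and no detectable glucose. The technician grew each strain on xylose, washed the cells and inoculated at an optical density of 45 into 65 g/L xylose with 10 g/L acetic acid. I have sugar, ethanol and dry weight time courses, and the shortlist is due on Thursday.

I should rank the strains from these runs as they stand. Growing inocula on xylose can mislead when production cells consume glucose first and must then induce xylose metabolism under acid stress. Adaptation may have improved that very transition, so an assay that skips it can put strains in the wrong order. For such a process I would want glucose-grown inocula tested as well.

Our seed, however, is raised on xylose and enters a stream without glucose. The cells arrive induced and never face the transition. Fully induced capacity is what the pilot unit needs, and the technician has measured it.

For each flask I will divide the fall in xylose concentration by the product of elapsed time and mean biomass concentration. I will use one interval throughout, from pitching to the last sample at which every flask still has xylose. Then I will express each rate relative to the parent and put ethanol yield beside it. The leaders go into the actual side stream, where I will also check uptake per litre in case they grow poorly.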